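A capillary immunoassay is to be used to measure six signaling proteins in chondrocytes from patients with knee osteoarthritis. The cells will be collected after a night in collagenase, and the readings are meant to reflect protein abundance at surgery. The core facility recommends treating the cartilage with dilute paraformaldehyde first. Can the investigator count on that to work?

Let J be a protein's amount per cell in the joint. The instrument sees the cell only after digestion, so an unfixed sample gives U = J × R, where R is the change during isolation. One reading cannot separate those factors, whatever the detector.

Living chondrocytes do change overnight. Most proteins show no obvious difference from cells fixed in advance, but hundreds do, and HMOX1 is about a hundredfold higher.

An active response requires a living cell, so fixation has to precede digestion. The reading then becomes F = J × K, where K is the fraction retained and detected. It follows that U/F = R/K. Protein escaping from fixed cells could lower K, though this is an untested idea that the ratio cannot settle.

So yes, the treatment works for obtaining isolated cells while heading off their response, and F serves as an approximation of J. Fix fragments for 2 hours at 4°C in 0.1% paraformaldehyde, wash in PBS, digest, and assay the cell lysate. Then confirm the decisive proteins in undigested cartilage.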